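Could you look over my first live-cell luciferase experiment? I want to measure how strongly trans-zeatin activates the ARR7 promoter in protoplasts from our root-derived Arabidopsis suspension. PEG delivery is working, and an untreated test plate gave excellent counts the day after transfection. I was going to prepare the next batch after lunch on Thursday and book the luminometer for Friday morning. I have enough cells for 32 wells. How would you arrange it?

Book the luminometer for Thursday afternoon and evening, and transfect that morning. Those excellent next-day counts are background. The enzyme already present probably drowns out new synthesis, so you could lose most of the visible induction despite having responsive cells. Correcting to baseline won't bring it back.

Finish your washes by 10:00 and hold the cells near 25°C. At 16:00, dispense four control and four hormone wells, add D-luciferin to 200 µM and measure at five-minute intervals. At 17:00, add solvent or trans-zeatin to 1 µM, then carry on measuring without delay for up to ten hours.

Provided the pretreatment traces agree, integrate the signal after 17:00. Divide the hormone area by the control area for fold induction, and subtract the control area for hormone-specific activity.

Spend your other 24 wells on rests of 4 hours, 8 hours and overnight, because the six-hour recommendation hasn't been established across cultures. For future work, use the rest where the hormone effect stands out most clearly from replicate variability.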